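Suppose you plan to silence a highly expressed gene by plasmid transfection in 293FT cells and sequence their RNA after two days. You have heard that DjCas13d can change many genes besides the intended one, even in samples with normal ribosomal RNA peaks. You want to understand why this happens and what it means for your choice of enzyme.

Why do the other genes change?

The cause is not settled. Most likely, DjCas13d cuts more bystander RNA than hfCas13d after binding its target, though the cell's reaction to the bound enzyme might also explain many changes. The effect itself typically spans hundreds of genes in this system.

Can good rRNA and strong knockdown identify the better enzyme?

No. The transcriptome can be disturbed while rRNA appears whole, and knockdown describes only the target. Given the same spacer, hfCas13d affects far fewer genes with broadly similar silencing, which makes it the starting choice.

How should you confirm that choice?

Findings vary from lab to lab, so run both enzymes in at least triplicate, with targeting and non-targeting spacers on their own direct repeats. Include untargeted mCherry as a separate gene. At 48 hours, measure the target by qPCR and each enzyme's reporter decline against its own control. Retain hfCas13d if silencing suffices and its decline is no larger. Otherwise, compare both by RNA-seq, and adopt DjCas13d only if it comes out ahead.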